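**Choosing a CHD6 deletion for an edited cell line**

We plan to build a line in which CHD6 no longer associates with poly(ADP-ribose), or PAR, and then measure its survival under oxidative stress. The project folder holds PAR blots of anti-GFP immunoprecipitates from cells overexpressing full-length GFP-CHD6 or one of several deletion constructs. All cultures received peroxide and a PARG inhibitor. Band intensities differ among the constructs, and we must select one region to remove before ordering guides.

1. Do not choose the faintest lane. Excess CHD6 strongly lowers PAR production despite PARG inhibition, and deletions may retain that effect to different degrees. The blots could therefore rank polymer supply and send you after the wrong region.
2. Measure total PAR for every construct and GFP alone, since each deletion's effect is unknown. Treat for one hour with 5 µM PARG inhibitor, with and without 1 mM peroxide.
3. If any construct suppresses induction, retest the whole series on one batch of biotin-PAR streptavidin beads, so that all meet the same amount of ligand. Use untreated cells lysed with protease, PARP and PARG inhibitors. Rotate 2 mg of extract with 5 µL of beads for two hours at 4°C, then wash.
4. Blot inputs and eluates for GFP, because poor expression can mimic lost binding. Run biotin-only beads, GFP alone and GFP-CHD4 to check specificity and bead performance.
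5. Select a well-expressed deletion that loses capture while full-length CHD6 retains it. The region may act through a partner protein.
6. Check its recruitment by laser micro-irradiation before editing, because extracts cannot establish behavior in cells.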